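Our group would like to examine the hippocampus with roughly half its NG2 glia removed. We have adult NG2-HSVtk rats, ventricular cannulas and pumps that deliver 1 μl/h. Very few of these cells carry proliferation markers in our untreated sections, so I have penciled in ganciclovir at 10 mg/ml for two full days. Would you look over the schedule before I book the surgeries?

That schedule is likely to remove almost all of them. It delivers 10 × 1 × 24 = 240 μg daily, which should eliminate around 85% in a day and over 99% in two. Although ganciclovir mainly kills dividing cells, each loss prompts nearby NG2 glia to divide. With drug always present, this probably draws in virtually every survivor, however quiet the tissue was initially.

To catch half depletion, collect pilot animals within the first day, for example at 6, 12 and 18 hours. Also try a lower concentration with early sampling. Dilution alone is not enough, since even 0.5 mg/ml can approach complete loss in a week.

At each time, count cells carrying both NG2 and Olig2, divide by the vehicle density, and look for a ratio near 0.5. Score the hemispheres separately because the infused side is hit harder. Monitor neurons too, as slower ablation can still kill them.

Not every lab finds the same response, so let your own time course decide the final schedule.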